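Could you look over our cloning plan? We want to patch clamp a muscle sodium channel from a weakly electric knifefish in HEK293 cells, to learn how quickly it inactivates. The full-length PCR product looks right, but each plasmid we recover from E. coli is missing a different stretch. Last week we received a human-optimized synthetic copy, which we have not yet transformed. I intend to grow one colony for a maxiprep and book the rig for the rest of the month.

Hold the booking and budget for a second synthesis. Ordinary optimization aims at expression, so your new copy may be as unstable as the native gene.

Screen extra colonies at 30 °C in a strain made for unstable DNA. That is cheap, but it may not suffice, so prepare a redesign now whose goal is maximum nucleotide difference from the fish gene.

1. Take your reference from directly sequenced cDNA PCR products.
2. Give every amino acid the synonymous codon furthest from the native one, settling ties away from any failed copy.
3. Edit out new repeats, promoter-like motifs, GC extremes and rare codon runs.
4. Keep the design with the lowest practical identity (matching bases divided by coding length), and verify the protein sequence.
5. If independent clones keep rearranging, order it with vendor optimization disabled.

Digest and fully sequence each transfection stock, check it after regrowth, and compare currents with mock-transfected cells. This remedy rests on limited experience with poison frog NaV1.4, so those checks are your evidence that it carries over to fish.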